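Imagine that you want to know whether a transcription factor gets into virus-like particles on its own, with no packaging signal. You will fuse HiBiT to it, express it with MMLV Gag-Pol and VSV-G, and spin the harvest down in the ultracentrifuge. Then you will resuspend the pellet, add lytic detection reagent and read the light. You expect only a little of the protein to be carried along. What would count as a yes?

Many of you will say, "Anything well above buffer." But a pellet of these particles gives light in this assay with no tag in it at all. Unconcentrated medium from untransfected cells won't warn you, because it reads next to nothing.

How much light? Roughly a hundredth of what you would get with the tag on VSV-G. That hardly matters for an abundant protein. For your transcription factor it could be the whole reading, and you won't know the share until you measure it.

So make the same particles with the untagged factor, side by side, and spin them identically. Three independent preparations of each will do. Read equal volumes next to buffer, neat, at tenfold and at a hundredfold, covering your working dilution, and compare the readings directly.

If the untagged signal is negligible, carry on. If it is substantial, a yes means clearly exceeding the spread of those untagged preparations, with confirmation by something like an immunoblot. Short of that, you write, "Not detected above the untagged background."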